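A fungal nucleus can stay bright green while the tagged protein inside is being degraded. According to today's reading, the fluorescent tag resists breakdown, so images overstate how much intact protein remains, and it takes a blot to separate the two. My general note is that a tough marker reports what has been there as well as what is there.

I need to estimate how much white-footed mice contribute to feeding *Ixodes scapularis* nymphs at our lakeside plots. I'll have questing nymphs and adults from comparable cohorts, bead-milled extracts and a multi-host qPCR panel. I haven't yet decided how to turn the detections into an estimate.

I'd also be trusting a marker to vanish on schedule, and would overcount if it didn't. Mouse DNA is my green tag, and the long-finished larval meal is my degraded protein. I could exaggerate how many nymphs mice feed. Unfortunately, I have no blot that sorts old DNA from new.

Adult *I. ricinus* can retain larval host DNA through both molts, so one detection could be either meal, and two could be both. Other labs' results vary, and I only suspect it in my species. I'll check adults reared on contrasting bloods.

For now, I'll calculate the mouse share of detections in adults (A) and questing nymphs (L). Assuming similar detectability, the nymphal share is roughly (A − fL)/(1 − f), where f is the larval fraction of adult detections. I'll vary f widely, discard values giving negative shares, and keep only conclusions that hold throughout.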